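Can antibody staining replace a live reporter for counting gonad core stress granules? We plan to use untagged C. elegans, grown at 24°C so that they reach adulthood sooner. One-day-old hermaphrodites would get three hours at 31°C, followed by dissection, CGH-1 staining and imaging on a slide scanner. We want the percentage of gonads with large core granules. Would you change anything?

CGH-1 staining works well for this, but change the growth temperature to 20°C. Rearing at 24°C takes the share of animals with large core granules from about 90% to below 10%. That happens in stained, untagged worms as well as in live TIAR-1::GFP animals, so dropping the reporter does not protect you. You may still see granules in oocytes, which makes it tempting to trust a negative core.

The better bet is that warm rearing alters something in the core itself, rather than leaving the whole worm unable to sense heat, since somatic hsp-16.2 still switches on normally. The animals might adjust to warmth as they grow, or the step from 24°C to 31°C might be too small.

Heat the adults on sealed, seeded plates in a water bath and keep controls at 20°C. Dissect and fix at once, as the granules are gone after about four hours at 20°C. Score cores as large, small or none, and count oocytes separately. Accept the slower growth and use 20°C from hatching.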